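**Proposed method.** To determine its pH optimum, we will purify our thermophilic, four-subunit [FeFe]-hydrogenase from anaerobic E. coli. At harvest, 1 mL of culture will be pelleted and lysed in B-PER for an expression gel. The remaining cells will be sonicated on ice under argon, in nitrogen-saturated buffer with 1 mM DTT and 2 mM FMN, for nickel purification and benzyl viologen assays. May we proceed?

**Colleague's comment.** I paused at seeing a lysis cocktail in a plan to measure a delicate enzyme, since extraction can yield protein that purifies normally but hardly functions. B-PER lysis does that to this complex, although whether through detergent, oxidation or cofactor loss is undetermined.

To spoil a pH profile, however, the treatment would have to reach the molecules being assayed. Yours touches only a separate sample that ends on a gel, where activity is irrelevant. Everything destined for the cuvette is extracted by the procedure that recovers active enzyme, with adequate protection from air.

I have no changes to request. Use B-PER for the expression check, sonicate the bulk in the stated buffer, and measure the pH profile on that eluate.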